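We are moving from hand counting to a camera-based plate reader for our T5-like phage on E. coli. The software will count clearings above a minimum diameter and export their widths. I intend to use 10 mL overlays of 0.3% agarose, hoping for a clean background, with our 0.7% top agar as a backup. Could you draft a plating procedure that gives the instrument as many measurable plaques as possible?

Use 0.3% agar in place of both recipes. A camera reads the same plaques you would, so the gel's effects carry straight into its data. In 0.3% agarose, expect plaques half as wide as in agar, or smaller, and about a third fewer. Your 0.7% backup gives titers two- to fourfold below those in 0.3% agar, with plaques a quarter to a third as wide, because the concentrated gel slows diffusion. A minimum diameter setting can discard still more of these small plaques.

Why should agarose shrink plaques at the same percentage? My best guess is that its stronger gel holds the phages back, though agar's minerals or charged polysaccharides could be helping them attach or spread.

1. Prepare base plates with 1.5% agar.

2. Make the overlay with 3 g of agar per liter of LB, sterilize it, and hold 10 mL portions at 47 °C.

3. Prepare tenfold phage dilutions. For each plate, mix 100 μL of dilution and 200 μL of host suspension into one portion, and pour at once. Make three plates per dilution.

4. Leave the plates level for 30 minutes at 20 °C, then incubate overnight at 37 °C.

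5. Image plates with well-separated plaques, keeping them horizontal. Count a few by eye to make sure the software neither skips small plaques nor merges neighbors.

6. Divide the mean count by 0.1 mL and by the dilution fraction to obtain plaque-forming units per milliliter.

7. If plaques remain near the size cutoff, move to 0.2% agar and allow longer for setting. This roughly doubles their width with little change in count.

Counts and widths are comparable only within one recipe, so make this choice before collecting your main data. Set up the reader with 0.3% agar, and go to 0.2% only if it needs larger plaques.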